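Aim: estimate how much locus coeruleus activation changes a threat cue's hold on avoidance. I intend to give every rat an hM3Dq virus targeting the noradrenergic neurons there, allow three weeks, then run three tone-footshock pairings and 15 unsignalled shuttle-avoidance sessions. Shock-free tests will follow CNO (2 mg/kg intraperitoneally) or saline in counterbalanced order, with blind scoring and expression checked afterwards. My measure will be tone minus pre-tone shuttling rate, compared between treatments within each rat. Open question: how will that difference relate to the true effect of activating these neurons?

I'll follow the CNO first. From the peritoneum it passes through the liver into the circulation. Much is cleared without entering the brain, while a small share becomes clozapine, which enters readily and activates hM3Dq. Clozapine also binds native receptors and can suppress avoidance, and saline would not control for that.

How much would it take? Suppressing avoidance generally requires clozapine doses of milligrams per kilogram. Conversion of several percent of 2 mg/kg gives, very roughly, the equivalent of 0.1 mg/kg, enough for the sensitive designer receptor but well short of that range. CNO itself is much weaker at native receptors, so substantial off-target suppression seems unlikely.

Next I follow the signal from the neurons into crossings. Noradrenaline is released widely and could change general movement as well as the cue's influence. Subtracting the pre-tone rate removes an additive shift, although marked immobility would still compress the difference. That would be evident in the pre-tone counts, and I have no particular reason to expect it in well-trained rats.

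Finally, some responding is lost to extinction across shock-free tests, but counterbalancing spreads that loss over both treatments, and a few days between tests allows drug clearance.

I expect the difference to approximate the true effect of this chemogenetic activation, in direction and rough size, in rats with confirmed expression. Giving CNO to rats lacking hM3Dq would document that specificity, but I would expect little effect in them and little change to the estimate.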